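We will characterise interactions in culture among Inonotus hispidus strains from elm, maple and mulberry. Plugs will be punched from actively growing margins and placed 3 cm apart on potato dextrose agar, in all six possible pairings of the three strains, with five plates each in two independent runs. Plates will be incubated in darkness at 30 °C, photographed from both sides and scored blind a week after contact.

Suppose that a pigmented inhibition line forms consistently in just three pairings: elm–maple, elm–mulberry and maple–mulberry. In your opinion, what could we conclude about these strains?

Your six pairings comprise three between different strains and three of a strain against itself, and that second set matters most for interpretation. Colonies on rich agar can deplete nutrients or accumulate metabolites where they meet, and Inonotus hispidus readily makes pigment, so I would consider whether the medium or incubation at 30 °C could produce lines at any junction. If so, elm–elm, maple–maple and mulberry–mulberry should show them too, since they meet at the same spacing under the same conditions. They do not consistently do so, which makes that explanation untenable. The conditions may influence how dark a line becomes, but its formation depends on the partner's identity.

The other risk is attributing the reaction to the host trees. You have one strain per host, and different individuals of a wood-decay basidiomycete commonly reject each other even when collected from the same tree species. The pattern therefore does not establish host specialisation, separate species or an inability to interbreed, since mating compatibility is controlled separately.

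I would conclude that the three strains distinguish self from non-self and are mutually antagonistic under these conditions, in the pattern characteristic of somatic (vegetative) incompatibility. Assuming they are the usual isolates from fruit-body tissue or decayed wood, they are best regarded as three genetically distinct individuals, each in a different somatic compatibility group. Your design supports that conclusion as it stands.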